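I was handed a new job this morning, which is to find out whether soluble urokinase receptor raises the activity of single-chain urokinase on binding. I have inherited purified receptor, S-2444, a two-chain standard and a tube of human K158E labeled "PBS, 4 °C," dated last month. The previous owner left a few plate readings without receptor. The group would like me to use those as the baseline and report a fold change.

My baseline has to come from uncleaved protein, and I can't assume this tube qualifies. The mutation stops plasmin, yet urokinase itself seems to cut after Glu158. By now a couple of percent could be active, dwarfing the zymogen signal. Against older readings, I might credit the receptor with something that happened in the fridge.

Above all, I need a new batch, measured fresh and otherwise moved directly from affinity purification and dialysis into PBS, pH 7.4, with 10 mM benzamidine.

Each working day I'll take one aliquot, concentrate it while it is protected, and clear the benzamidine by size exclusion so it can't drag down my slopes. The plate must be ready beforehand so I can read at once. I'll begin at 37 °C with 100 nM protein and 50 µM substrate, with and without receptor, plus a blank, receptor alone and the standard. Leftovers get thrown out.

Full-length two-chain enzyme will follow the zymogen through the column, so every session needs gels too. With reduction, I'm watching for activation products near 36 and 24 kDa. Without it, pieces near 38 and 20 kDa would point to the Lys135/Lys136 cut, which doesn't activate.

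My apparent active fraction is f = v/[kcat × E × S/(KM + S)], with v corrected for the blank, E the total enzyme and S the substrate. My standard supplies the constants, probably near 8.5 per second and 44 µM. If fresh protein is no different from the blank, I can give only an upper limit for the baseline, and no exact fold change.

The activation evidence is thin, and I have no proof that benzamidine lasts a month. I'll graph f by storage day and repurify after any rise beyond replicate error, however clean the gels look.

Could another protease be responsible? I'll leave an identically purified catalytic serine-to-alanine mutant beside some K158E, neither inhibited. Cleavage of the inactive mutant would implicate contamination. I'll also look for tryptic peptides cut after Glu158 to check the site.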